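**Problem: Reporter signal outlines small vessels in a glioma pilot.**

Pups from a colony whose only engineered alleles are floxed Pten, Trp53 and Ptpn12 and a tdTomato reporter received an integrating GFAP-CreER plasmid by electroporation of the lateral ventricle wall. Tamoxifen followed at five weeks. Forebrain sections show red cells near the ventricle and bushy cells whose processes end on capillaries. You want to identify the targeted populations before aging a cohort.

**Likely cause:** The signal comes from astrocyte endfeet, which normally wrap brain capillaries.

**What to consider:** Label near vessels deserves a body-wide search when GFAP-CreER is inherited. Every cell then carries the driver, and it can recombine in rare skin endothelial cells. That can go unnoticed with Pten and Trp53 deletion but cause angiosarcoma in almost all animals once Ptpn12 is lost too. Such lines need CD31 staining and a vessel-by-vessel count in skin.

These pups inherited no Cre. The driver entered only cells lining the ventricle and passed to their descendants, so skin endothelium has no recombinase for tamoxifen to activate. The standard brain panel is appropriate.

**Action:**

1. Section the electroporated forebrain and olfactory bulbs, alongside those of electroporated littermates given vehicle.
2. Stain for GFAP and S100β to identify astrocytes, SOX2 for progenitors, OLIG2 for the oligodendrocyte lineage and DCX for neuroblasts.
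3. Score cell bodies, following perivascular processes back to their cells in confocal stacks.
4. Report each population as a share of red cells per mouse.

If targeting is adequate, age the cohort with routine neurological and welfare monitoring.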